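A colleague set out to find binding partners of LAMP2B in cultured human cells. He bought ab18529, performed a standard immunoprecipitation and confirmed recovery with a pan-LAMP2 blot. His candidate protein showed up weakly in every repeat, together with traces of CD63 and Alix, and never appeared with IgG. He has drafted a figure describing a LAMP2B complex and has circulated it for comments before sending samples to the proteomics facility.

The figure does not yet establish which isoform carries these proteins. Despite its label, ab18529 also precipitates a substantial amount of LAMP2A. Since LAMP2A associates with CD63 and Alix, traces of both are just what unintended capture would produce, and the candidate may have followed them. Repetition reproduces this error, IgG misses it, and pan-LAMP2 detection cannot separate the co-migrating isoforms.

The essential addition is a LAMP2A blot of the eluate. He should split a 0.5% NP-40 lysate evenly among anti-LAMP2B, anti-LAMP2A ab18528, pan-LAMP2 and matched IgG, washing at 0.15%. Every eluate needs probing with both isoform antibodies and for all three proposed partners. If the anti-LAMP2B sample contains LAMP2A, it is a mixture.

Next, he should divide candidate intensity by LAMP2A intensity for both isoform pulldowns, using unsaturated bands from the same blots. Roughly equal quotients suggest that LAMP2A is sufficient explanation. This is merely a hint, as antibodies against tails may compete with partners.

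A mixture calls for repeating the experiment without LAMP2A. He should target exon 9A and make sure that LAMP2B and the candidate are still in the input. Near-endogenous expression of tagged LAMP2B with an unobstructed tail is an alternative. A convincing partner stays when LAMP2A is absent and goes when LAMP2B is absent. One that goes with LAMP2A depends on LAMP2A.

If he is limited to wild-type cells, the facility should receive both isoform pulldowns. Hits favoring anti-LAMP2B are leads, shared hits cannot be assigned, and luminal peptides cannot reveal the isoform. With mixed capture, his legend should read "co-precipitated with an anti-LAMP2B antibody that also recovers LAMP2A."

None of this excludes real LAMP2B binding. The ratio and knockout criteria are unvalidated, and the cross-reaction evidence is qualitative, from one cell line. Isoforms might also associate, so he should check whether his lot still retrieves LAMP2A from LAMP2B-null cells.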